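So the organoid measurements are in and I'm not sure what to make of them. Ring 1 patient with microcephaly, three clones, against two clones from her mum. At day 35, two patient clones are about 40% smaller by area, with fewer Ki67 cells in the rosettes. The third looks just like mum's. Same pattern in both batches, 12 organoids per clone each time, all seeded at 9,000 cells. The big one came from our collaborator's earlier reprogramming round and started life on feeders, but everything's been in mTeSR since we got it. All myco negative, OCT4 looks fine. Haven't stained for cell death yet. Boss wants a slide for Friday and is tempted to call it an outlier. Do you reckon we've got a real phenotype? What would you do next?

It could well be real, and my bet is that the big clone has lost the ring. iPSCs can drop a ring and duplicate the normal homologue, giving uniparental disomy. That would make your outlier a valuable isogenic control.

1. Send all five clones for SNP array, using cells as close as possible to the passages you seeded. Look for two copies with homozygosity along all of chromosome 1 and disappearance of any deletion. The genotypes will also expose a mix-up with mum.
2. Karyotype the patient clones, counting at least 30 metaphases, to confirm that the small ones retain the ring. A corrected clone would read as 46,XX. Compare each small clone's array with the patient's own too, since a retained ring can lose large segments that banding misses. New losses could themselves shrink organoids, so if you find any, repeat from an earlier, checked vial.
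3. If she has a known deletion, run copy-number qPCR within it, which could give you a lead by Friday.
4. Stain existing sections for cleaved caspase-3, and score Ki67 as a fraction of SOX2-positive cells, blinded.

If the big clone is hers and retains the ring, check the array for a growth-promoting gain such as 20q11.21. Failing that, reprogramming history or ordinary clonal variation is plausible, and you'll need more clones and an unrelated control.

On the slide, show every clone separately, with organoids coloured by batch, since clones are your replicates. I'd title it "Smaller organoids in two of three patient clones; ring status pending".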